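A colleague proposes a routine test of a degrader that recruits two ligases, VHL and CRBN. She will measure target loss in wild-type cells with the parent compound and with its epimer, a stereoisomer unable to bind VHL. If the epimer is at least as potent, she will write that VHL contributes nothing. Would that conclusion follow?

Each curve reflects everything about the molecule, so an epimer's other advantages can conceal lost VHL binding. In HEK293 cells, AB3067's epimer degrades BRD4 more potently than AB3067, yet VHL deletion weakens AB3067 by tens of times. Her pair may or may not behave likewise.

She should titrate both compounds in matched wild-type and VHL-knockout cells. Her comparison is reasonable only if the two knockout curves coincide. Otherwise she should discard it and report how far the parent's potency and degradation rate fall when VHL is removed.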